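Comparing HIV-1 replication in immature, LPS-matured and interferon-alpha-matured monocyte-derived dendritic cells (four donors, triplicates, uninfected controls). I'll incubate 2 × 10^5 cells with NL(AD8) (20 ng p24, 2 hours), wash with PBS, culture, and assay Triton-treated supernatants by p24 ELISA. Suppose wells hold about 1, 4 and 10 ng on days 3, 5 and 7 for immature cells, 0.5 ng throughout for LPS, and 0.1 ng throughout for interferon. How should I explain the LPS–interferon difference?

Let's start with the shapes of the curves. Immature cells give a tenfold rise, which fits spreading infection. Both matured cultures are flat. Suppose we concluded that LPS permits five times more replication than interferon, and were wrong. Where would the error have entered?

We would look at the wash. Dendritic cells capture virions, hold them in compartments that PBS doesn't clear, and later release some. The ELISA counts that p24 just as it counts progeny. Uninfected controls never meet the inoculum, so they would look perfect.

How much carryover would we need? From 20 ng, 0.5 ng is 2.5% and 0.1 ng is 0.5%. Both are plausible, especially since LPS maturation strongly increases capture through Siglec-1 while restricting productive infection. Interferon also induces Siglec-1, so we can't assume the ranking, but a difference in retention or release of just 2% of input explains the whole gap. Steady low production remains possible, particularly if we replace the medium at each sampling, but delayed release can mimic that too.

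So we should report that both treatments strongly suppress spreading infection, with neither showing demonstrable replication. The fivefold gap most likely reflects different carryover of input virus, and it doesn't show that interferon restricts more strongly. To check, we measure supernatant and cell-associated p24 just after washing, and run each condition with efavirenz present from before exposure. We expect the immature curve to stop rising and both flat lines to persist. Only p24 above the matched drug-treated wells should count as new production.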